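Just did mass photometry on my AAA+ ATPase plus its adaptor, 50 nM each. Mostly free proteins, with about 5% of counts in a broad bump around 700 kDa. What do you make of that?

That could be a little assembled complex, but I wouldn't call it binding yet. Many AAA+ hexamers fall apart at 50 nM, especially without nucleotide, and a broad bump could be mixed assemblies or aggregates. Compare 700 kDa with six ATPase subunits plus adaptor.

Run buffer and each protein alone under identical conditions. A bump that needs both proteins, or shifts by the adaptor's mass, supports a complex.

Then preincubate at 2 to 5 µM with 1 mM ATPγS and 5 mM MgCl2, dilute into the same nucleotide buffer, and record immediately. A Walker B mutant with ATP is a good alternative. If the peak decays, crosslink before diluting or use SEC-MALS.

Counts are particles, so if those are hexamers, 5% could represent roughly a quarter of your protein.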